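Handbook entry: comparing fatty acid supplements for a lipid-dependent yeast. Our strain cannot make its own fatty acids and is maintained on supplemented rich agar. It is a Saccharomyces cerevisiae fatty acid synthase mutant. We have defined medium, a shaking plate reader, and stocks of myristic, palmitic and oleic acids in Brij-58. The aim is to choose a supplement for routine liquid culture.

1. Confirm the species, because it determines the carrier. Lipid-starved Malassezia furfur and M. pachydermatis fail to grow on fatty acids in Brij-58 and should receive them in 1% Tergitol NP-40. This strain is Saccharomyces, for which Brij-58 works, so keep the existing stocks.
2. Wash the cells and inoculate promptly, because these mutants die within hours without lipid.
3. Include detergent-only cultures and matching cell-free blanks to measure background growth and cloudiness.
4. Record OD600 and compare the blank-corrected curves as usual, since this carrier lets the mutant use its supplements.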